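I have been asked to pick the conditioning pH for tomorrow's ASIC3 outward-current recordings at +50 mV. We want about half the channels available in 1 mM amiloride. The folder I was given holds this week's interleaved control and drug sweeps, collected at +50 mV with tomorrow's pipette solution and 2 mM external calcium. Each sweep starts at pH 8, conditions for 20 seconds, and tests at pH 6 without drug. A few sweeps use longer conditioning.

My first concern is whether these curves describe the conditions we will use. Had they come from negative voltage, I could badly overestimate amiloride's effect. Positive voltage weakens its pore block and removes most of its steady-state desensitization shift, although it still slows the decay. But these sweeps were already taken at +50 mV in the right solutions. Whatever voltage does to the drug is included in them, so ordinary fitting and interpolation will do.

1. I will subtract the baseline from each test peak and divide by the same cell's fully available response for that treatment. Cells with unstable leak or substantial rundown will be left out.

2. I will compare the 20-second responses with the longer ones, since amiloride slows equilibration. If they differ, I can still predict a 20-second protocol, but I should not call the result steady state.

3. I will fit control and drug data separately to 1/[1 + 10^(n(pH50 − pH))]. The slope n stays free because amiloride can flatten the curve. I also need to see points on both plateaus and through the transition.

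4. Half availability occurs at pH50, so my answer is the mean of the fitted drug midpoints across cells, with its confidence interval. If someone wants another available fraction f, I can use pH = pH50 + log10[f/(1 − f)]/n.

5. I will note the control-minus-drug difference for the record. A small value, around a tenth of a unit, would be normal at this voltage and would give me no reason to doubt the stock.

6. I will adjust the conditioning solution at recording temperature, keep calcium and timing unchanged, and include the usual concurrent controls tomorrow.

I can hand over the fitted drug midpoint as it stands. Recordings at other voltages or from mutants would add nothing to this choice.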